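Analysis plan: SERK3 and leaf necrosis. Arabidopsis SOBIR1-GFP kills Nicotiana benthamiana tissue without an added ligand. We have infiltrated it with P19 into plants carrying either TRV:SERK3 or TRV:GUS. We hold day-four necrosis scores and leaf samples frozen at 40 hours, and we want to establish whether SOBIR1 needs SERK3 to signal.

Necrosis scores arise from both receptor quantity and receptor activity. Silencing SERK3 can deplete SOBIR1, even though disabling SOBIR1's own kinase increases accumulation. We will therefore first compare SOBIR1 immunoprecipitated from equal total protein, treating the scores as confounded if it falls.

In unsilenced plants, we will then co-express SOBIR1 with GUS, wild-type BAK1 or dominant-negative BAK1-D416N, adjusting inocula to match receptor levels. We will divide each receptor band's Pro-Q Diamond intensity by its Sypro Ruby intensity. A lower ratio and less necrosis with D416N than with wild type will support a signalling requirement.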